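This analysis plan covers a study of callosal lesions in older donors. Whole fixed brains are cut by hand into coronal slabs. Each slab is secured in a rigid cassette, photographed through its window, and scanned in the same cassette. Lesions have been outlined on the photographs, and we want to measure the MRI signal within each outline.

The usual approach fits one smooth surface across both hemispheres, and its weakness is that it cannot follow a sudden depth change at the midline. That matters when MRI precedes dissection, during which the hemispheres may shift against each other. Here, both images show tissue already cut and held in the same position. We will therefore use a single bilateral fit.

We will mask the slab in MRI and reduce the grayscale photograph to the scan's resolution. The cost will be the summed Euclidean distance between modality independent neighborhood descriptors, which compare each pixel with its eight neighbors. Starting at the slab's visible face, we will fit a rigid pose and then an affine transformation. If the face is uneven, we will add about 32 control points with Gaussian interpolation, adjusting them first in-plane and then in all three directions together.

Before transferring the outlines, we will inspect gray-white boundaries on both sides and at the callosum, check the Jacobian for folding, and measure error at independently chosen vessels.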